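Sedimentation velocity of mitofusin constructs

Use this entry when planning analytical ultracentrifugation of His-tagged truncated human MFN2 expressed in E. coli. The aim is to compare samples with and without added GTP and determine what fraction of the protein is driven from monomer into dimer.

1. Use magnesium-free 1 M NaCl for lysis and Ni-NTA. Ordinary magnesium-containing buffers leave host nucleotide bound, making your baseline mostly dimer.
2. Dialyze overnight in magnesium-free 800 mM NaCl to obtain empty monomer. Salt may help by weakening dimers, or washing and dialysis without magnesium may largely suffice.
3. Restore magnesium at gel filtration, ready for GTP binding.
4. Check mass and nucleotide content, since monomers can hold GDP. Assay relatives too, trying this procedure if they contain nucleotide. Truncated human MFN1 needs no treatment.
5. Load the rotor with verified empty monomer.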